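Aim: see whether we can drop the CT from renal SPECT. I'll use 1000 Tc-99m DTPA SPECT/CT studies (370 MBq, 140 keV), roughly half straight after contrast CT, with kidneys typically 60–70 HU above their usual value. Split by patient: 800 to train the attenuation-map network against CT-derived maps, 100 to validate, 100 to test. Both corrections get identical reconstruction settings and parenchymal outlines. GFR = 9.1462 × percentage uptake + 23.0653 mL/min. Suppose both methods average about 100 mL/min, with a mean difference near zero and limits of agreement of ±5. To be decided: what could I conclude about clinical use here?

The obvious reading is that network maps can replace CT maps, since ±5 mL/min is only 5% of a typical GFR.

Could contrast bias the reference, with the network learning the same error? Iodine attenuates more at CT energies than at 140 keV, so enhanced kidneys get overcorrected. Roughly, though, 65 HU adds at most 0.01/cm over 2–3 cm of kidney, inflating uptake by 2–3%. Only 77 of the 100 mL/min depends on uptake, so that is about 2 mL/min in contrast studies and half that overall, too little to matter clinically.

The reading holds. Given equivalent outlines, we can drop CT for attenuation correction when measuring GFR in patients like these.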